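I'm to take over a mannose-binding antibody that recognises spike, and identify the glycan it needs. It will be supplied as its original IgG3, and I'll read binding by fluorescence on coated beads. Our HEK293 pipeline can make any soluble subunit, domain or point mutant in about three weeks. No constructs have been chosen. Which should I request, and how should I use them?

Losing binding through an isotype switch isn't a concern, as I'm keeping the IgG3. What needs thought is that I'll be asking cut-down proteins to speak for a whole one. Each new boundary might alter the surface on offer or the sugars attached, although the reason fragments disagree isn't established. They can therefore hide a real site or offer an irrelevant one. For me, S1 could falsely exclude its own domains, while a domain could point to a glycan that spike binding doesn't require.

Since an antibody can bind the N-terminal domain well and S1 not at all, even out of one pipeline, I'll request that domain and the receptor-binding domain at the outset, with S1, S2 and trimer.

Next comes a single knockout at every N-linked site of whichever domain binds. I mustn't restrict these to oligomannose sites, because an antibody that binds mannose can still depend on complex glycans. I'll express each titration area as a fraction of wild type and pick the decreases. The last order will be intact soluble spike with those knockouts, alone and together, plus a version missing the region. Until those agree, my notes will say "probable contact".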